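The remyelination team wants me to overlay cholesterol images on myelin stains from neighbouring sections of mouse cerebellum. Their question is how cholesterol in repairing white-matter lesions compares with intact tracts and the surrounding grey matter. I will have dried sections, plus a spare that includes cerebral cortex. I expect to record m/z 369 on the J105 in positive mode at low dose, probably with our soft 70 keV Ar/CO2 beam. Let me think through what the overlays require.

The grey matter is part of their comparison, and that decides my beam. With these settings Ar/CO2 shows hardly any cholesterol in cerebellar grey matter. I would get tracts on a black background, agreeing beautifully with the myelin stain while hiding cholesterol that is really there.

Softness is a poor guide here, because 40 keV C60 fragments more and still returns more m/z 369 from both tissue types. Yet I can't count on C60, since some labs see grey matter with it and others barely do.

Water clusters give me both compartments, with a contrast truer to their relative concentrations. I'll set 70 keV, roughly 20,000 molecules per CO2-doped cluster and roughly 1e12 ions/cm².

To verify this on our machine, I'll run water and Ar/CO2 on side-by-side unused areas of the spare's cortex, keeping positive polarity and the same dose. Should water's yield stand well clear of Ar/CO2's, allowing for the spread among areas, our habitual beam is overlooking grey-matter cholesterol. The maps I register to the stains will be water-cluster maps.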